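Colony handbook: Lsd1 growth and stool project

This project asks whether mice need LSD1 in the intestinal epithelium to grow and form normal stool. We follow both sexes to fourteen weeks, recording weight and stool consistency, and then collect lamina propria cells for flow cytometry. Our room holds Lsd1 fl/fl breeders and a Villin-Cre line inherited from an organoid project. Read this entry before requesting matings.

The usual shortcut is to breed from the Cre already on the rack, but that can produce healthy "knockouts" with plenty of normal gut. The constitutive Robine line, Tg(Vil1-cre)20Syr, leaves around 10-40% of the epithelium expressing LSD1, probably enough to cover for the rest. Complete loss causes poor weight gain and diarrhea. Steps 1, 3 and 4 matter most.

1. **Trace the inherited line, and order JAX 021504 if it is anything else.** This stock, Villin-Cre 1000, can delete Lsd1 completely. A cage card reading "Villin-Cre" does not identify it.
2. **Breed to fl/fl twice, using Cre-positive fl/+ offspring for the second mating.** This yields one quarter knockouts and one quarter Cre-negative fl/fl littermates for comparison.
3. **Hold expansion until several knockouts have been stained for LSD1.** Use Swiss rolls of duodenum, jejunum, ileum and colon, because small samples can miss patches. Stroma must stain, or blank epithelium means nothing. Deletion PCR is insufficient because mosaics also pass it.
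4. **Record LSD1-positive crypts divided by crypts examined, by mouse and segment.** Accept only values near zero, because nobody knows how little normal tissue can conceal the phenotype. Repeated patches mean changing the driver.
5. **Weigh pups by day 14.** The gap opens around the transition to solid food, so a later start misses its onset.
6. **Repeat the count at fourteen weeks and add a lysozyme stain.** Full knockouts lack Paneth cells, so positive crypts point to escape.
7. **Cross-check in adults with Villin-CreERT2.** Gavage mutants and controls with 2 mg tamoxifen daily for five days, then wait at least four weeks for existing Paneth cells to disappear. Stain these mice too, because each driver needs its own validation. Expect slower gain but less frequent diarrhea, so keep the lifelong cohort.

Other groups have had mixed results, and strain differences could explain part of the contrast between drivers. Confirm both deletion and phenotype in our first litters.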